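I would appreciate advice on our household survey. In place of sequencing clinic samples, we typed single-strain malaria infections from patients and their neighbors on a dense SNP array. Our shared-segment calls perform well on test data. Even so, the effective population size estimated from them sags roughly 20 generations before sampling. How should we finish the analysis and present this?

Neighbors can carry sibling parasites. On any platform, their segments, under 1.5 generations old, may partly explain that sag in IBDNe despite good calls. Simulated sags largely recede once those segments go, but arrays cannot date them.

Express each pair's sharing as a fraction of map length, remove one member above 0.5, 0.35 and 0.2 in turn, and refit. Leave the length cutoff alone, because increasing it spares siblings and damages older estimates. Results vary across laboratories, so calibrate this unvalidated pruning in array-matched simulations. Present the sag as possibly artificial.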